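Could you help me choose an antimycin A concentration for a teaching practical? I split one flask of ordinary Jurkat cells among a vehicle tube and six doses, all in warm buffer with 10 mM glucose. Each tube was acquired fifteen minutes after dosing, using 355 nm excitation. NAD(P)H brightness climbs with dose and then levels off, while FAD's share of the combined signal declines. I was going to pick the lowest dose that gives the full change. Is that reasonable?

Yes, you can treat that decline as increasing inhibition.

The direction becomes doubtful when a defect has been present long enough to reshape metabolism. For example, activated mouse B cells that cannot properly copy their mitochondrial DNA may have unusually little NAD(P)H, so FAD's share goes up while respiration goes down. Not every group finds this, and you would need to test it against your own controls if you moved to such a model. Your cells were all alike until a quarter of an hour before acquisition. You are watching NADH back up behind a newly blocked respiratory chain, so the standard analysis applies.

1. Gate intact single cells and export the median of each channel.
2. Compute FAD/(NAD(P)H+FAD) for every tube.
3. Subtract each result from the vehicle value, and plot that decrease against log concentration.
4. Choose the lowest dose that lies securely on the plateau.

Have the class use the same buffer, temperature, and exposure time, and ask them to report both intensities with their ratios.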